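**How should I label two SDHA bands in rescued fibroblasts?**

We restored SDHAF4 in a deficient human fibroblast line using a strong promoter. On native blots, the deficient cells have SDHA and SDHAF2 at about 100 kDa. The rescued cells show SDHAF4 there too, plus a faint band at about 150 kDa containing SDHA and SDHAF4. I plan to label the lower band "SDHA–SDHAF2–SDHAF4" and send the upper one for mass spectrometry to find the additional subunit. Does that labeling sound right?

You may have the ternary label on the wrong band, and there may be no additional subunit. SDHAF4 is small and disordered, and its complexes with SDHA can migrate around 150 kDa despite weighing about 100 kDa or less. It also associates with itself, producing a ladder with a rung near 100 kDa. Your strong promoter could encourage that. Adding up masses reveals neither effect.

Work through the following, giving priority to the second and third steps.

1. Write down every possible occupant, including unbound proteins, self-oligomers, both SDHA pairs and the trio.
2. Purify each protein and run it alone over a range of concentrations, with and without SDS. Several native rungs but a single denatured band point to oligomers.
3. Build SDHA–SDHAF2, SDHA–SDHAF4 and the trio, confirm their composition, and use them as your markers next to the fibroblast samples. Work at 4 °C, because SDHAF2 can leave the trio overnight at room temperature.
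4. Probe from top to bottom with all three antibodies. Look for cellular rungs matching pure SDHAF4, and set aside complexes that run at other heights. If you extend this to membrane subunits, match detergent and lipid or spike the standard into extract before excluding anything.
5. Add an SDHA knockout expressing SDHAF4 and a weaker rescue, and quantify expression. A rung that remains without SDHA needs no SDHA to get there.
6. Immunoprecipitate SDHA across the lines and see whether SDHAF4 recovery follows the upper band.

If the standards containing SDHA and SDHAF4 line up with that upper band, label the lower one "probable SDHA–SDHAF2, possibly with free SDHA" and show SDHAF4 separately as inferred oligomers.

Do verify this yourself, since reports conflict and these complexes also run below 100 kDa in some hands. A matching position cannot rule out further partners, and ladders at natural SDHAF4 levels remain an inference.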